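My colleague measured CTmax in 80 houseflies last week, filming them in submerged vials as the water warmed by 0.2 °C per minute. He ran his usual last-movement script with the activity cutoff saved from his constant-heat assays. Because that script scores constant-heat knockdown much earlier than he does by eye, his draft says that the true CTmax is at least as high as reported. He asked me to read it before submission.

Such endpoints arise from whatever last exceeds the cutoff, whether fly, bubble or flicker. Missed twitches make static knockdown early, but on ramps with a borrowed cutoff, false detections after coma probably dominate. One arriving 15 minutes late would add 3 °C. The draft should therefore call overestimation likelier. Evidence is thin, so he must establish the direction for each assay type. He should reset the cutoff using dead flies filmed throughout a ramp, hand-score a subset from each assay, and calculate automated minus manual values. Positive ramp differences indicate inflated CTmax.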